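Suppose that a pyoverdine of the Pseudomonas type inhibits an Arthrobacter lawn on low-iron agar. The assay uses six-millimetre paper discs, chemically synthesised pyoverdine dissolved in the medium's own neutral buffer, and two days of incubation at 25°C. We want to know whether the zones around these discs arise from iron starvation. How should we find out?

Solvent toxicity is the customary worry, but the vehicle is a buffer in which the lawn already grows.

The obvious test, adding iron, infers a cause from an effect's disappearance. Such tests mislead when one intervention disables several linked functions. Truncating the DNA-methylating enzyme DNMT1, for example, probably also impairs its recruitment of other gene silencers, so gene activation can be wrongly attributed to lost methylation.

With a living Pseudomonas, iron or a biosynthetic deletion can remove a separate antimicrobial activity along with pyoverdine, which is why naming the inhibitor requires pure compound. That confusion needs a producer whose pathway can be shut down. These discs carry synthetic material, so there is no such pathway and no second bacterial product to lose.

Use the ordinary iron-loading test. Place equal doses of iron-free and iron-saturated pyoverdine on the same lawn with a buffer disc, and compare zones after two days. If loading abolishes the zone, report that as support for inhibition by iron sequestration.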